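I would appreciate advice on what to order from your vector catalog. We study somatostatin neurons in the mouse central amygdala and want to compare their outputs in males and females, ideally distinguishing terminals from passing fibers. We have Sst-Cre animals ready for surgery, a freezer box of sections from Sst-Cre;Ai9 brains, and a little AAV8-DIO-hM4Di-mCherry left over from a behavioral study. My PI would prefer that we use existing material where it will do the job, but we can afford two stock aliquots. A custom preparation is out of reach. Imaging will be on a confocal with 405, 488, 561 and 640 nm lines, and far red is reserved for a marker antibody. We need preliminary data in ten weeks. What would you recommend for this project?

I would order a Cre-dependent vector that labels axons and boutons in different colors, such as AAV-hSyn-FLEx-mGFP-2A-synaptophysin-mRuby. Passing fibers appear as smooth green axons, while terminal fields contain red puncta. This uses your 488 and 561 nm lines, leaving 405 for DAPI and 640 for your antibody. Confirm which serotypes are in stock: AAV5, 8 or 9 would suit, and AAV1 works if you check for labeled somata at distant sites. One aliquot should cover the study, so hold the remaining money until you see a pilot. If the dual construct is unavailable, buy Cre-dependent GFP and a Cre-dependent red synaptophysin fusion in the same serotype and coinject them.

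Your existing material is useful for preparation. The Ai9 sections label Sst cells throughout the brain, so axons cannot be assigned to the amygdala, but they are ideal for optimizing the antibody. Don't drop a target because it looks blank in them, since a reporter can show dense tracts yet miss thin axons that a strongly expressing virus reveals. The hM4Di-mCherry can verify coordinates, and any brains saved from that behavioral study could reveal candidate targets after mCherry staining, provided the same cells were targeted. Neither reliably distinguishes terminals.

Inject 100 to 150 nL unilaterally at roughly 2 to 5 × 10^12 vg/mL, starting near AP −1.2, ML 2.8 and DV −4.6 mm from bregma, and wait ten minutes before withdrawing. Small volumes matter because the neighboring striatum and basolateral amygdala also contain Sst neurons. Use six to eight mice per sex to allow for misses, plus a Cre-negative control.

Inject two pilot animals as soon as the virus arrives and examine them at two to three weeks. Inject the main cohort by week four and perfuse four weeks later, leaving two weeks for imaging. Begin with the bed nucleus of the stria terminalis, periaqueductal gray and parabrachial nucleus in 40 to 50 µm sections.

Process both sexes together, count blind, and normalize puncta to the number of labeled amygdala neurons, since uneven injections can easily mimic a sex difference.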